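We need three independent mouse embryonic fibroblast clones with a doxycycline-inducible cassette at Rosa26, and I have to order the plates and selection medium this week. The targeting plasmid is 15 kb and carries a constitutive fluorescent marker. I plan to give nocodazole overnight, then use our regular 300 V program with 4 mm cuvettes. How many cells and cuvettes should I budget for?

Settle the voltage before you budget, because yields from untreated cultures could badly overestimate what you will recover. Mouse embryonic fibroblasts of at least one line mostly die when given a large plasmid at 300 V after a night in nocodazole. With a 15-hour treatment and 250 V, expect that line to lose no more than about a fifth. Other labs' results are mixed, so measure your own yield.

Treat a culture with 700 ng/ml nocodazole for 15 hours and harvest everything, including the floating cells. Using one ethanol-washed plasmid preparation, set up three cuvettes with equal live counts. Pulse one at 250 V and one at 300 V, and leave the third unpulsed to judge survival. Count live fluorescent cells the next day.

Carry the better sample through selection and confirm insertion by junction PCR. Divide three by the number of correct clones per cuvette, round up, and allow some spare. Order just the pilot supplies this week, then size the full order on whichever voltage gives more live fluorescent cells.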